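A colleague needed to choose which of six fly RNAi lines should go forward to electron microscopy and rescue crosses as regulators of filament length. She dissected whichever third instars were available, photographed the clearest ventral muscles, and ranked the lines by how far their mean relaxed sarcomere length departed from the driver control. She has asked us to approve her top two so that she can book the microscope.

Rankings like this emerge from several influences at once: the gene, the muscle photographed, and how large each larva had grown. Small third instars tend to have short sarcomeres, so a line that merely stunts growth could take first place and absorb months of follow-up.

The booking should wait until the ranking is rebuilt. She should select one muscle, such as VL3, and add its end-to-end length to every record. The dependence on size has not appeared uniformly across labs, so she should inspect it line by line. She should then set a single fibre-length bracket, 400–500 µm if the lines overlap there, and rerank on per-larva means from qualifying fibres, listing exclusions. A line with little overlap needs fresh, better-matched larvae. One whose effect disappears may only be small, although weighing larvae will help distinguish that from hypercontracted fibres in normal-sized animals.

Before approval, we also need confirmation that no scored larvae carried Tubby, which shortens both sarcomeres and filaments. Any candidate with long sarcomeres needs a crawling test, since low muscle activity could explain its position.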